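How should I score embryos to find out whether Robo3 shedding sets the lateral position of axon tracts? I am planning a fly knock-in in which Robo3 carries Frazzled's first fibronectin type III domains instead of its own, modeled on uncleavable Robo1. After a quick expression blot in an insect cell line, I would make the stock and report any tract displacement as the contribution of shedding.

No scoring scheme will isolate shedding with that allele. In cultured cells, the chimera yields the same fragment pattern as normal Robo3, shows no detectable RPTP69d binding and misses the surface increase that RPTP69d normally drives.

First compare candidates with wild type in cells, with and without RPTP69d. Blot extracts and medium, co-immunoprecipitate, and measure surface over total receptor. Require reduced release with binding and the surface increase preserved. For a new candidate, start by finding the cut and trying small edits nearby. Postpone the knock-in until one meets all three requirements.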